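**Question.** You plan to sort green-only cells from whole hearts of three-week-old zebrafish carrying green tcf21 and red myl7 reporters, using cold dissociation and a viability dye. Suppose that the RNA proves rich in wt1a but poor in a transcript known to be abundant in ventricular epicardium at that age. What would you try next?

**Model answer.** Identity here rests entirely on a fluorescence cutoff. Cutoffs systematically misfile genuine cells whose labeling is atypical. In neuronal cultures, for example, silenced synapses with too little reporter to see get counted as active.

Here the misfiled cells could be slightly red epicardium, whose loss would make a ventricular transcript seem scarce. At 96 hours, some ventricular tcf21-positive cells show weak myl7:mCherry-CAAX signal, cause unknown. Green-only sorting depletes them and probably over-represents the outflow tract, which also expresses wt1a. Older fish may or may not behave alike.

I would therefore locate double-positive cells in single confocal sections of intact three-week hearts. If they are epicardial, I would collect them separately, confirm low sarcomeric RNA relative to cardiomyocytes, assay the missing transcript, and include them in subsequent ventricular analyses.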